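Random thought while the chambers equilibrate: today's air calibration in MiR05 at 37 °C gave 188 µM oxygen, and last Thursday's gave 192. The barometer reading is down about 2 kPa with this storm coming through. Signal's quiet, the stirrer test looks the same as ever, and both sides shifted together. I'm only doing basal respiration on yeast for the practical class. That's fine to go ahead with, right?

Yes, go ahead. Oxygen concentration at air saturation follows barometric pressure, so a 2 kPa fall lowers it by about 2%, which takes 192 µM to 188 µM. Both chambers moving together, a quiet signal and a normal stirrer test all fit with the weather being the only change.

Use today's calibration and add the yeast once the trace is flat. Further pressure changes from the storm won't matter once the chambers are closed.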